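A check adds little when it inherits the weakness of the measurement being checked. Geneticists who estimate allele frequencies from pooled DNA on arrays can exaggerate differences between populations, partly through noise and possibly because rare alleles read as absent. Pools set aside for validation carry that bias too. Exposing it takes samples typed individually as well. In general, confirmation has to bypass the step that introduces the error.

**Exercise**

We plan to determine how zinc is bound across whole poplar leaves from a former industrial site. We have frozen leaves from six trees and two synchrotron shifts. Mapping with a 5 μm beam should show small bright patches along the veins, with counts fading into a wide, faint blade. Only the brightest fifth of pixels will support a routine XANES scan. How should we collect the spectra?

**Solution**

Any routine microbeam spectrum must come from that brightest fifth. This restriction corresponds to pooling, and points beside the patches correspond to the validation pools. Both sets would favour heavily loaded tissue, so we might assign the whole leaf a ligand that binds a minority of its zinc. For poplar this remains a suspicion. And whereas geneticists know which way to adjust their frequencies, we cannot adjust for a ligand we haven't identified.

Clean off-patch points may still be zinc-rich, so their agreement with hotspots would not characterise the faint blade. Make hotspot versus bulk the central comparison. Record bulk XANES from matched frozen tissue for every tree, then microbeam spectra from the patches, with common standards and energy calibration. Test whether a mixture of the microbeam spectra reproduces the bulk; failure suggests a missed pool or a preparation artifact. Base the whole-leaf answer on the bulk spectra.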